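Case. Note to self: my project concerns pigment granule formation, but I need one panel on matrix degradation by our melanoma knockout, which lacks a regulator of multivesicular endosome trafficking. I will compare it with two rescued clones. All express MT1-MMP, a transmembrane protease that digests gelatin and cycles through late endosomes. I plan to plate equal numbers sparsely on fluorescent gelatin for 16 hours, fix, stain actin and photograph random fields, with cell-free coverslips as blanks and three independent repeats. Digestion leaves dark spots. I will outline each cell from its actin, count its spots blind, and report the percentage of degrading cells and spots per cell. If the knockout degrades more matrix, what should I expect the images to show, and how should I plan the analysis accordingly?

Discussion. Counting spots within an actin outline treats digestion as something that happens beneath the cell, where that cell lies at fixation. This suits a membrane protease delivered to invadopodia. If the knockout simply sends more MT1-MMP to those structures, the images should show more dark puncta under cells, and the planned scores would work.

However, the missing regulator acts on multivesicular endosomes, and MT1-MMP passes through that compartment. These endosomes can fuse with lysosomes or release their internal vesicles as exosomes. From general cell biology, MT1-MMP can leave on such vesicles with its catalytic domain facing outward. A knockout that favours secretion could therefore scatter active protease over the gelatin. Digestion would appear as small spots or faint patches around and between cells, while counts inside the outlines stayed level or even fell.

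Dilution into the medium argues against this, as does the tendency of exosomes to be released at invadopodia themselves. Yet sixteen hours allows vesicles to settle and digest nearby gelatin, and sparse plating leaves most of the available surface outside any outline. Migration adds another route to the same scoring error, since a cell can leave its holes behind. That should produce trails, whereas released protease should give halos or scattered specks, although fixed images cannot prove either origin. Coating defects are a weaker explanation because they should also appear on the blanks and under the rescued clones.

The direction of the trafficking defect is unknown, so vesicle release remains a hypothesis. Still, if the knockout degrades more, a substantial share of the extra digestion will more likely than not lie outside the cell outlines, and the planned scoring could miss it entirely.

The primary measurement should be total degraded area per random field divided by cell number, scored blind with a threshold set from the blanks. Use the actin outlines afterwards to divide that area into digestion beneath cells and digestion elsewhere. Compare the knockout with each rescued clone across the three independent repeats, keeping spots per cell as a secondary measure.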